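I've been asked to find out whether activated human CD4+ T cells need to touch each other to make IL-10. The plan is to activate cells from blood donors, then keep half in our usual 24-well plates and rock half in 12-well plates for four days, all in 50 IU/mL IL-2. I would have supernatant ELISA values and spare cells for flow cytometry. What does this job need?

Calling any IL-10 decrease contact dependence could give contact too much credit. Days of rocking can leave these cells with less surface CD25 and ICAM-1, even at our IL-2 dose, and IL-10 output may depend on those markers. Disrupted clusters might exchange less IL-2, but our larger wells also roughly double the area, which might lower the markers by itself. Labs disagree on the shift and its size is unsettled, so I need our own numbers.

I'll begin with three donors, activating each donor's cells as one batch. I'll divide them between static and rocked 12-well plates with equal volume, density and feeding, and keep a static 24-well arm to reveal any format effect. I must also confirm that rocking reduces clumping without costing viability.

I'll stain CD25 and ICAM-1 at the split, around 48 hours and on day four. Cells can dim without leaving the positive gate, so I'll record intensity across all live cells along with percent positive. For each donor and marker, I'll calculate log2(rocked intensity / static intensity) in untreated cells, where minus one means a halving. The mean and spread will set my final donor count.

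If we later add a drug, treated versus untreated on the same rocker will validly give its effect in rocked culture. To ask whether rocking changes that effect, I'll calculate log2(treated / untreated) separately for static and rocked cells and compare within donors.

The full donor set will decide the write-up. If neither motion nor format moves either marker, I'll keep the planned comparison and state that both were stable. If only format matters, I'll compare IL-10 between matched plates. If rocking moves either marker in either direction, I'll report that the IL-10 difference may reflect agitation and cell state as well as contact.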